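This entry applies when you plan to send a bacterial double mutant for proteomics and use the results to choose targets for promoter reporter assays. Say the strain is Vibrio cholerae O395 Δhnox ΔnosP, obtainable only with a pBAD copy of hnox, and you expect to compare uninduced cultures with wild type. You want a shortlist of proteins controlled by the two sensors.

A shortlist from that comparison could mix sensor targets with responses to kanamycin, plasmid carriage and an unnoticed mutation. Leaky hnox expression could hide real targets too.

1. Passage in LB without kanamycin and replica plate to find sensitive colonies. This matters most, because the cured mutant grows about as well as wild type and makes depletion unnecessary.
2. Sequence the starting and cured strains, and record every change. This mutant carries a small nadC deletion at both stages, which checking only the intended loci would miss.
3. Restore any additionally mutated gene, verify expression and measure growth, to test for suppression. Putting nadC back does not alter this strain's growth.
4. Include a strain lacking only nadC in the proteomics. That deletion alone does not significantly shift several transcripts altered in the double mutant, but proteins need their own control.
5. Grow these strains alongside wild type and both single mutants without drug or inducer, so that conditions match.

Choose reporters from the changes that the nadC control does not reproduce.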